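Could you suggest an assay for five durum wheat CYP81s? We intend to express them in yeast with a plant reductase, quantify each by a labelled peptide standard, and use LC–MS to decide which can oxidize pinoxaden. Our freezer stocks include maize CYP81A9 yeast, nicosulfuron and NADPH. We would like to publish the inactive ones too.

Calling an enzyme inactive assumes that your method could have caught it working on that substrate. Detection depends on the pairing of compound and format, so neither abundant protein nor success with another compound secures the claim.

Your stocks invite a microsomal assay checked with nicosulfuron, which suits microsomes and can fail in cells. Pinoxaden can behave the opposite way, possibly because cultures give longer exposure, so you might publish active enzymes as inactive.

Only a known pinoxaden oxidizer can validate either format for you. Without one, treat microsomal negatives as provisional, whatever the peptide measurements say. Incubate induced cultures of each with pinoxaden for 24 hours, alongside empty-vector yeast. Compare the supernatants by LC–MS, looking for small amounts of oxidized product, before you classify any enzyme.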